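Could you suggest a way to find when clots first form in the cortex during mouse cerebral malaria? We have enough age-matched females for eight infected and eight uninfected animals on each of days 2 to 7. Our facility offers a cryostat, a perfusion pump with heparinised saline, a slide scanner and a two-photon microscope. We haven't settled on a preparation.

Sparse sampling is the usual concern, but daily groups cover that. I would think harder about any option that clears the specimen before you look, because what stays behind is a selected population. An antibody column, for instance, retains only some forms of a sugar-coated protein, and that subset binds other antibodies differently, probably because its sugars differ.

Your pump would select firmly lodged clots, so you could mistake the start of stable deposition for the start of coagulation. The first coagula in these mice travel and soon dissolve, and a heparinised flush probably clears them.

Time onset in living animals, without heparin. Give 100 µL of fluorescent fibrinogen at 1.5 mg/mL intravenously, 48 and 24 hours beforehand, and label plasma with Evans blue. Image four to six sites through thinned skull, including 15–45-minute recordings. Score moving aggregates and stationary occlusions separately against controls, and sample earlier if day 2 is already positive.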